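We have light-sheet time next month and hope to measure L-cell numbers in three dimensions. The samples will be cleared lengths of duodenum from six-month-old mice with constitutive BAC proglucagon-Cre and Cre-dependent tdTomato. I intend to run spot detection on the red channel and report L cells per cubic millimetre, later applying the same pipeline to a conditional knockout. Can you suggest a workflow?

Red spots will include stroma, because this driver also labels GLP-1-negative mesenchymal cells inside adult small-intestinal villi. Segment epithelium and lamina propria, score each, and require epithelial position plus GLP-1 staining for an L-cell call.

Verify this on sections from six-month-old reporter littermates with and without Cre, since newborn tissue and direct promoter reporters miss the stromal population. Co-staining tdTomato separately with GLP-1, vimentin and α-smooth muscle actin is a practical approach.

For the knockout, assume some stromal targeting and seek separate evidence before holding L cells responsible.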